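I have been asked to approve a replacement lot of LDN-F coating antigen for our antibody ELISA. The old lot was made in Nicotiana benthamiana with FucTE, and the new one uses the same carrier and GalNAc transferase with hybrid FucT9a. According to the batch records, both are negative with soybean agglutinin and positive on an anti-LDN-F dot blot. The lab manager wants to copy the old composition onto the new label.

Neither test justifies copying it. A minority of LDN-F can give a positive dot, and the lectin goes quiet whether GalNAc is shielded or simply missing. The enzyme swap matters most here. FucTE generally puts LDN-F on most glycans, whereas FucT9a makes less of it and adds plenty of fucosylated terminal GlcNAc. Support for that pattern is limited, so I will test our lots directly.

I need PNGase A digests of both, plus carrier made with no added fucosyltransferase. After anthranilic acid labeling, I will run negative-mode spectra with and without a mixed β-N-acetylglucosaminidase and β-N-acetylhexosaminidase treatment. Provided the control is trimmed completely, resistant antennae should be fucosylated. For cores with xylose and fucose, I will assign 1657 to fucosylated GlcNAc and 1860 to single LDN-F, and also look for two LDN-F antennae near 2412.

Dividing each peak by the treated sample's total glycan intensity gives rough shares for the label, with fucosylated GlcNAc listed on its own. If the new lot falls well short on LDN-F, I will request another made with FucTE.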